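Anyone blotting for the enzyme PTEN would assume that the antibody sees it whether it is oxidised or not. But S-nitrosocysteine produces an oxidised form that one common antibody barely detects, probably because its binding site is masked. Oxidation is then underestimated. A detector proven on one form of something carries no guarantee for the rest.

Keep that in mind as we move to the brain.

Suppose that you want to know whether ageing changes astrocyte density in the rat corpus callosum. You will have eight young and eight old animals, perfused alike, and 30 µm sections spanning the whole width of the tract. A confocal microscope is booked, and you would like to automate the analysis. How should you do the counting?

Whatever stain you pick, you will be estimating a whole class through a single feature. Members that lack it contribute nothing, and members that lose it seem to vanish. Your marker corresponds to the PTEN antibody, and unstained astrocytes to the hidden enzyme. Counts would run low, and an age-related change in expression could pass for cell death.

You will be tempted by S100B, which fills the nucleus and segments beautifully. In mice, though, it marks almost every GFAP-positive cell at the demyelinating callosal midline and misses up to roughly four in ten laterally, even in untreated animals. For rats, that is grounds for suspicion only.

You can't expect to restore the signal chemically, as you can with PTEN, so you need another marker. Co-stain both ages for S100B and GFAP, adding DAPI for nuclei and SOX10 to exclude oligodendroglia. Compare coverage in midline and lateral fields separately. Choose the marker that stays high at both ages, and only then design the automation.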